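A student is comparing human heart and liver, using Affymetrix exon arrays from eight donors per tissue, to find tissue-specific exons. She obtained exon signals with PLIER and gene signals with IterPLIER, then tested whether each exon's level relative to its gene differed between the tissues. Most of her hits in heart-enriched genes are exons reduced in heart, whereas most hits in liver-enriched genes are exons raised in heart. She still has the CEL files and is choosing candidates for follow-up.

**Question 1. What most likely explains her pattern?**

It probably comes from the summarization. Her test measures the splicing index, SI = ΔE − ΔG, the heart-minus-liver difference in log2 exon signal less that in gene signal. IterPLIER tends to give larger changes than PLIER, probably because it favors bright probesets. Suppose an exon merely follows its gene, but ΔE is estimated as 2 and ΔG as 3. Its SI is −1, which reads as skipping. For a gene lower in heart, the signs reverse and it reads as inclusion. Because the error is systematic, neither expression filters nor tighter significance thresholds remove it.

**Question 2. How should she redo the analysis?**

The essential change is to use RMA at both levels. She should run `apt-probeset-summarize -a rma` once with core probesets supplied through `-s`, and once with core meta-probesets supplied through `-m`. The results are on the log2 scale and need no offset or further transformation.

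Adding `-a dabg` and antigenomic background probes to the exon run provides detection p-values. An exon is present in a tissue when at least four of the eight donors give p < 0.05. She should keep uniquely hybridizing exons present in either tissue, in genes with at least half their exons present in each, and may also drop genes below median expression. She then calculates exon minus gene signal for every array and tests it between tissues.

**Question 3. How can she judge the new results?**

She should plot SI against ΔG and find a correlation close to zero. She should also tally significant skipped and included exons separately for heart-enriched and liver-enriched genes. Splits between about 30:70 and 70:30 are unremarkable, while roughly 90:10, reversing with gene direction, points to an artifact. Passing these checks does not establish any particular event. RMA has not been shown to pick individual exons more accurately, so her candidates require RT-PCR.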